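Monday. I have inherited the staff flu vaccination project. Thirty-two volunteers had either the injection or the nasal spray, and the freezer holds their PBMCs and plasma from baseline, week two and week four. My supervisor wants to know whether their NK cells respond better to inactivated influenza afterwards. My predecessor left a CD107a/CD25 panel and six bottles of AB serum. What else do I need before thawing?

Those bottles contain anti-flu IgG, so both markers will start high and hardly budge. Nor can CD25 report T cell help: it follows IgG and type I interferon, not detectably IL-2.

I need IFN-γ staining, cytomegalovirus serology and protein G. I'll deplete half of one lot and compare antigen-induced IFN-γ across visits in both halves, grouped by serostatus.

For antibodies, I'll read CD107a on identical baseline cells given pre- or post-vaccination plasma, keeping spray and injection apart. Injection may increase it, but findings elsewhere conflict, so I'll check the direction myself.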